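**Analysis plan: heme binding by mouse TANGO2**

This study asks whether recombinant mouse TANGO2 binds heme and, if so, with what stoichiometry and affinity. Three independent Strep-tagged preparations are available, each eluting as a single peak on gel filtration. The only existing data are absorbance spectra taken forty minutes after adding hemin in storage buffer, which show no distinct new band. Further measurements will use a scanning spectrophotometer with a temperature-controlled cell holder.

**Rationale.** The primary comparison will be a six-hour time course with and without reductant. In this family, ferric hemin can take more than four hours to yield a Soret peak, while dithiothreitol (DTT) can accelerate and strengthen it. Neither the existing spectra nor a rapid titration can therefore exclude binding. The timing is known mainly from one bacterial homolog and must be established here.

1. **Reactions.** We will combine 10 µM protein with 10 µM hemin, freshly dissolved in DMSO, in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl. Paired reactions will contain either no reductant or 5 mM fresh DTT.
2. **Controls.** Hemin-only and protein-only samples will age alongside each condition, because DTT can alter heme in air.
3. **Acquisition.** Samples will remain at 20 °C in the dark. We will scan 300–600 nm immediately, at 30 minutes and hourly to six hours.
4. **Readout.** Subtracting both buffer-corrected controls will give ΔA near 412 nm. Its plateau will define the incubation time.
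5. **Titration.** Only then will we incubate separate tubes with 0–30 µM hemin for that time under the better condition. Saturation near 10 µM will suggest 1:1 binding.
6. **Fitting.** An apparent Kd will come from ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), where P and H denote total protein and heme and S = P + H + Kd.
7. **Validation.** A nonbinding protein will receive identical treatment. Tryptophan quenching, corrected for heme absorbance, will provide an independent check.
8. **Contingency.** If DTT gives no signal, or oxidation state becomes important, we will use sodium dithionite anaerobically.

**Interpretation.** Any negative report will specify the duration and redox conditions. Enhancement by DTT will not be taken as proof of a preference for ferrous heme, since DTT may also reduce cysteines or coordinate iron. Slow binding alone will not support a claim of cellular heme trafficking.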